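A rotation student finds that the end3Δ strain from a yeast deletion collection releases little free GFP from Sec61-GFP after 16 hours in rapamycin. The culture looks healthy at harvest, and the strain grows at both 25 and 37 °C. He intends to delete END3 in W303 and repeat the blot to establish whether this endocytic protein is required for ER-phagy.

**1. What should he expect from the new knockout?**

He should expect extensive death overnight. END3 nulls are normally temperature sensitive, so the collection copy has probably acquired a suppressor. Spotting it beside its parent and fresh knockouts at both temperatures tests that inference. He should also measure early and late viability, since the dead fraction is not well quantified.

**2. If the cells die, what should replace the blot?**

He needs acute depletion and an early readout, because death confounds cleavage at any culture size and even depleted cells can die overnight. He should put auxin-inducible degrons on End3 and Pan1, give 250 µM auxin for 90 minutes, confirm depletion and add 200 ng/mL rapamycin. He then scores the percentage of Atg11 puncta containing Atg40 at zero and three hours. Vehicle and auxin-treated, degron-free controls should roughly triple, whereas a defect blunts the increase.

**3. What remains to be shown?**

Colocalization establishes neither degradation nor selectivity. He should measure overnight cleavage in the milder myo5Δ mutant and check bulk autophagy with Pho8Δ60.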